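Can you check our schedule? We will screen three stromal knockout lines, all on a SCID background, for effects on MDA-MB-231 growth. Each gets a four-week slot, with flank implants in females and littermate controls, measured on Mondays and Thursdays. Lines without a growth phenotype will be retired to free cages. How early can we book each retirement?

The date depends on when a negative becomes trustworthy, and yours would rest on a single tissue. Supporting cells differ around the body, so a gene can be needed in one location and idle in another. A flank screen may therefore undercount your hits and retire a line with a mammary phenotype.

Integrin α11 is the caution here: in SCID hosts its loss slows these tumors in the fat pad without a detectable flank effect, albeit on sparse flank evidence. Simply swapping sites is no cure, as differences among Rag1-null strains can show only in the flank.

Breed enough females to fill each slot with both flank and fourth fat pad groups, randomized within genotype and given the same cell preparation and dose. Compare around day 21, finish the four weeks, and allow time to test the genotype-by-site interaction. Each null speaks only for its own site, so book retirement after both confidence intervals exclude an effect you would pursue.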